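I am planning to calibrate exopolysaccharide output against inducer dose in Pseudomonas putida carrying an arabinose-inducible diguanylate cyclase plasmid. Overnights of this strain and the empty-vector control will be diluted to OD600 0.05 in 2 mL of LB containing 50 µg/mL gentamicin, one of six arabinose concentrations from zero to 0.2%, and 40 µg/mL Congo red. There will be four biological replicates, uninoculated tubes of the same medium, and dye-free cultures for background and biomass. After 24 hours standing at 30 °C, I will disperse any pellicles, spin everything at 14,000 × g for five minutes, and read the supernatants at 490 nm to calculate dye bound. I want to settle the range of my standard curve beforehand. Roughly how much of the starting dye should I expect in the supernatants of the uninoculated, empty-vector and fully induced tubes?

The usual expectation is that sterile medium keeps nearly all its dye, empty-vector cells remove a little, and induced cells remove much more. Dispersed pellicles should mostly pellet at your speed, and the dye-free cultures cover absorbance from LB and bacterial pigments, so neither worries me much. But that expectation also requires Congo red to stay dissolved for a day unless the bacteria bind it.

Will it stay dissolved in this medium? Congo red carries two sulphonate groups and readily stacks into negatively charged aggregates, while gentamicin has five amino groups, most of them protonated near neutral pH. Your dye is about 57 micromolar and your antibiotic about 100 micromolar, giving roughly three positive charges for each negative charge on the dye. Those are favourable conditions for an insoluble complex. The salt in LB will weaken the attraction, but it also encourages stacking, so I would not count on it for protection. Whatever precipitates over 24 hours will come down in your spin.

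Gentamicin is in every tube, including the uninoculated ones, so all three supernatants could be pale. Against a fresh standard, even the empty vector would then look like a strong producer. Subtracting the uninoculated loss would not rescue the calibration, because little dye would remain for polysaccharide to remove, and the dose response would be compressed. Growth also shifts the pH, so the loss need not be equal across tubes.

My expectation is therefore well under half the starting dye in the uninoculated tubes, possibly only a tenth or two, with the empty vector similar and the fully induced tubes only slightly lower. I am more confident of the interference than of those fractions, which charge arithmetic cannot supply.

Make your standards in antibiotic-free LB from zero to 40 µg/mL, with several points below 10. Before growing the cultures, incubate and spin sterile dye medium with and without gentamicin. If gentamicin produces a red pellet, grow without dye and do the binding afterwards on washed cells and matrix.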